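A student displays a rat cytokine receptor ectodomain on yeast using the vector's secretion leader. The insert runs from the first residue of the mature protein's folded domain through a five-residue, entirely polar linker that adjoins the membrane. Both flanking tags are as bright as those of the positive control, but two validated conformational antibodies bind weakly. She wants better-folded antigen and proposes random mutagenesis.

When can construct ends cause poor staining?

They can when a native signal peptide or hydrophobic membrane-proximal stretch remains, typically dimming both tags along with antibody binding.

Does that apply here?

It does not. Her insert starts at the mature fold and ends in a polar linker, and the bright tags confirm good display. Weak binding reasonably points to the fold.

What should she do?

She should proceed with her existing construct, introduce about three nucleotide changes per gene, and sort for conformational binding relative to display.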